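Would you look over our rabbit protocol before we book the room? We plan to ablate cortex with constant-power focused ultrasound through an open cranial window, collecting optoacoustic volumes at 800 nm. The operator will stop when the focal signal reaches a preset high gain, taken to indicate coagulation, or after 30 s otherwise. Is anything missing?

Skull distortion is the obvious concern, and your window removes it. I'm less comfortable with stopping on a level that the treatment itself might put out of reach. If success weakens a feedback signal, whoever follows that signal keeps going after the job is done.

Your operator could be waiting for more gain from cortex that has already coagulated, enlarging the lesion for the full 30 s and then recording a failure.

In mouse and sheep brain near 780 nm, the focus can start dimming during sonication, probably because added scattering reduces its light. Findings elsewhere are mixed, so treat this as a possibility to test in rabbits at 800 nm. First run fixed-duration exposures with 10 s baselines. Average percentage change in 0.5 mm shells around the focus, and look for rises that reverse before switch-off, using −5% per second as a tentative slope cutoff. If histology confirms damage in those shells, base your lesion criterion on that interruption.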